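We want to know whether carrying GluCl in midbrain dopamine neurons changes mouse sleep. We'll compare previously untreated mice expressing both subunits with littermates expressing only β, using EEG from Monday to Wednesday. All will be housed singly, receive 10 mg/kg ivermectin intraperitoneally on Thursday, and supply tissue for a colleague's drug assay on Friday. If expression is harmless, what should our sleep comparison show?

That dose in a sleep project caught my eye, because a drug that affects the readout independently can have its effect mistaken for the target's. Ivermectin at 10 mg/kg can add wakefulness and take away NREM and REM sleep, as though sleep-promoting cells had been silenced. Experiments that record during silencing have an apparently narrow window around 5 mg/kg, with 2.5 mg/kg too little to alter sleep.

To mislead you, however, the drug must be present before or during the recording. Your mice may well sleep less on Thursday night, but your data end on Wednesday. Keep the dose and schedule, and compare the groups as planned. If expression is harmless, expect similar amounts of wake, NREM and REM sleep in both.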